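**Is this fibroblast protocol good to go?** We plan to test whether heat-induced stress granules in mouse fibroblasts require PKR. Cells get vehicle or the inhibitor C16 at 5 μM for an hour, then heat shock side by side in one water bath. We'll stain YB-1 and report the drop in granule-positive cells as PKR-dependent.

**Best answer**

Uneven heating would be the standard complaint, but your shared bath answers it. The weak point is equating "drug-sensitive" with "target-dependent", since a chemical can remove a response by upsetting some other requirement. Yeast on guanidine can fail to grow at room temperature, possibly from sterol trouble, and seem to need the drug's target, Hsp104, when they don't. If C16 independently obstructs assembly, you'll invent a need for PKR.

I can only suspect that in heated fibroblasts. In arsenite-treated rat kidney cells, though, your pretreatment all but erases granules without lowering phospho-eIF2α. Nuclear HuR and TIA-1 shift into the cytoplasm, just as with actinomycin D, although causation is unproven.

Add a phospho-eIF2α blot, and measure nuclear-to-cytoplasmic HuR with and without C16, both heated and unheated. If C16 lowers the ratio, or phosphorylation survives while granules disappear, base your claim on PKR depletion instead.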